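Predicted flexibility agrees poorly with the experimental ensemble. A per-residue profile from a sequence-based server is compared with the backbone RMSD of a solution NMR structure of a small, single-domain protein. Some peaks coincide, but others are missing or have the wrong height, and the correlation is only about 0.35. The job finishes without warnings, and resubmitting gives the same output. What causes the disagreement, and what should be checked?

The likeliest cause is that the two profiles measure different things. The server estimates flexibility from sequence, while ensemble RMSD reflects restraint density and refinement as well as motion. A correlation of 0.35 is unremarkable (about 0.7 would be excellent), and identical reruns show only that the server is deterministic.

Check the following, starting with the quickest:

1. Align the submitted and deposited sequences. Consistently displaced peaks suggest a tag or numbering offset.
2. Superimpose the models on the ordered core and recalculate RMSD, since fitting on floppy tails distorts the profile.
3. Use Spearman correlation, with and without the termini, because peak heights are not on a common scale.
4. Inspect restraints per residue. An RMSD peak with few restraints could mean either motion or missing data.
5. Look for disulfides, ligands, metals or packing that hold down loops predicted to be flexible.
6. Score a PSIPRED prediction against the RMSD too, with helix = 1, strand = 2 and coil = 3. Loops usually vary most, so if this does as well, the server may just be finding loops.

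The best tiebreaker is heteronuclear NOE or order parameter data, if the BMRB has them. NOEs below about 0.65 indicate fast motion. Failing that, estimate order parameters from deposited chemical shifts with RCI or TALOS-N. If these support the ensemble, the predictor is missing something about this fold. If they support the predictor, treat the ensemble spread as coordinate uncertainty.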